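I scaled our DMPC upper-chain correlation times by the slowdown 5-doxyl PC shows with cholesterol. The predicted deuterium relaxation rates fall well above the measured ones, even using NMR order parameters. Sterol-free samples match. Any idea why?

Most likely the probe's slowdown doesn't apply to the C–D bonds. Cholesterol can strongly order the upper chain and slow the bulky doxyl ring while the native segment's correlation time barely changes, because a narrower range of motion offsets slower diffusion. That picture is for fluid DPPC and may not hold everywhere, so test it against your DMPC rates. For fast motion, R1 scales roughly as (1 − S²) times the correlation time, so an excessive slowdown inflates the prediction almost proportionally. The sterol-free match supports your constants and baseline, but never tests the scaling.

I'd check these in order.

1. See whether any slowdown is needed. Recalculate with the cholesterol order parameters and unscaled times, then solve for the factor that reproduces the measured rates at each composition. If it is near one, or well below the EPR factor, the transfer is the likely problem. Individual C–D bond times can even shorten, so allow factors below one, but fit them rather than deriving them from order with a fixed-diffusion cone model. If one factor won't fit, try scaling only the slower chain reorientation while leaving the fast isomerisations fixed.

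2. Check that the EPR factor is really a change in rate. Linewidth formulas and isotropic fits turn increased order into apparently slower motion, so you could be carrying an ordering effect into the times. Refit with MOMD, allowing both to vary, and see whether the factor shrinks.

3. Revisit the relaxation model. Use the full spectral densities at the Larmor frequency and twice that frequency, because the fast-motion limit overestimates R1 once times reach the nanosecond range. Cholesterol also changes how the amplitude divides between fast and slow motions, which one order parameter can't specify. For oriented samples or individual spectral positions, include the angular dependence.

Make sure too that temperatures and cholesterol fractions match between the methods. I've assumed you mean R1; transverse relaxation depends on much slower motions and can't be predicted by this scaling.

If the ambiguity remains, R1 at a second field or several temperatures will help separate the timescales, as would C–H correlation functions from a label-free simulation. For the write-up, I'd take the lipid times from NMR and report the EPR slowdown separately as a property of the probe.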